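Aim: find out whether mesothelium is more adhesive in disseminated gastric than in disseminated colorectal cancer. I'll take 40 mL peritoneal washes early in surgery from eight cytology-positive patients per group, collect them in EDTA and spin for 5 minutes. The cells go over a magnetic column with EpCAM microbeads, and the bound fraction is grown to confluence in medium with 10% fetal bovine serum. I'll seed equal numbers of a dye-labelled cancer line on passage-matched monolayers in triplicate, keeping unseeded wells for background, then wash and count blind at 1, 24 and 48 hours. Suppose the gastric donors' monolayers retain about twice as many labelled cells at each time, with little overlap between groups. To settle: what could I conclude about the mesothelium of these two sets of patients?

I'll follow a mesothelial cell out of the abdomen. It is washed loose alongside leukocytes and, because these patients are cytology-positive, carcinoma cells. It rounds up in EDTA and is briefly pelleted, both of which it should tolerate. Then it meets the EpCAM beads. Having little or no EpCAM, it stays unlabelled and passes through the column into the fraction that isn't cultured.

A gastric or colorectal carcinoma cell usually carries abundant EpCAM. It picks up beads, stays on the magnet and is plated in serum. It may fail to grow, as primary tumour cells often do, but if it reaches confluence, its descendants form the surface that the labelled cancer line meets.

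Could enough mesothelial cells come along to rescue the interpretation? Some may be trapped in tumour clusters or retained nonspecifically, and they, or stray fibroblasts, could overgrow certain cultures. But mesothelium would need to dominate consistently across both groups, despite a step that selects against it. I can't assume that. Passage matching and unseeded wells wouldn't reveal the problem, and a cobblestone appearance could be either carcinoma or mesothelium.

The labelled cells can also divide by 24 and 48 hours. However, the twofold gap is already present at 1 hour, so proliferation doesn't explain it.

I could conclude only that cultures grown from the gastric patients' EpCAM-bound fraction retain about twice as many cells of this line. Those cultures are most likely tumour-derived or mixed, so the result doesn't establish anything about either group's mesothelium. To address that, I would culture the EpCAM-negative flow-through and confirm that the monolayers express calretinin, WT1 and cytokeratin and lack claudin-4 and CEA, since EpCAM-low tumour cells can escape depletion. I would then repeat the comparison at early passage, using the 1-hour count as the main measure.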